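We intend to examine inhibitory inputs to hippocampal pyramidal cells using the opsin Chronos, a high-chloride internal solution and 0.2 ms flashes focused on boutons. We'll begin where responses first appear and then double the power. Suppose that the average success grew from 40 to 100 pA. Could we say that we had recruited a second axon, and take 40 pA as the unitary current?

That inference treats each input as having one fixed size. But a source that is stimulated at its output end may give more as the drive increases, with no new source joining in.

With ChR2 at cerebellar terminals, threshold successes can be late, jittery and about 40% of full size, probably because slow depolarization limits calcium influx. Your 40 pA might likewise be partial release, and you'd be discarding the true unitary value. Results vary across labs, and your opsin and synapse differ, so this needs checking.

Two settings can't distinguish graded release from extra axons. Collect a full recruitment curve at each site, with 80–100 trials per level. Measure where amplitude and failures first plateau and timing is tight, treating any later step as a possible second axon. Then test isolation spatially: at that energy, responses should disappear when your small spot moves about one diameter.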